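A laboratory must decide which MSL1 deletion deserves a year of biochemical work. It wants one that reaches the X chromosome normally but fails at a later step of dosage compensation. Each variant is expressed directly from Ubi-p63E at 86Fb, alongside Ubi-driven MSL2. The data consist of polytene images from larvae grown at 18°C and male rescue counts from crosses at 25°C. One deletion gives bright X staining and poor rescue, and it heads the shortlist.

**Question 1. Do these data justify choosing that deletion?**

They do not yet justify it. The choice assumes that the imaged and counted animals had similar amounts of protein. Co-expressed MSL1 and MSL2 from this promoter and site can be more abundant at 18°C, although GAL4/UAS experience suggests the opposite. Extra protein can conceal a defect, so a variant that targets poorly at 25°C might stain well at 18°C. The laboratory could spend a year studying the wrong step.

**Question 2. How should the laboratory find out whether the doses differ?**

The evidence is confined to one genotype and site, and the size of the increase is unknown, so a direct measurement is needed. Raise the same genotype at both temperatures in several independent rearings. Blot the sex, stage and tissue used in the assays, probing for MSL1, MSL2 and a loading control. MSL1 stabilizes MSL2, so the partners may rise together. Include wild-type males to reveal existing overexpression, and quantify against a twofold dilution series.

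Calculate R = (signal/loading control at 18°C) / (signal/loading control at 25°C). A confidence interval for log R wholly above zero supports an increase, whereas R near one makes dosage an unlikely explanation. If the mechanism matters, measure transgene RNA, test an unrelated reporter with the same promoter and site, and repeat the blot without the partner transgene.

**Question 3. Which result should decide the project?**

The deciding result is localization and rescue at a shared temperature. Prepare spreads at 25°C from the deletion and the full-length control, with equal copy numbers. If targeting remains normal where rescue fails, the deletion is a good candidate for a later defect. If targeting deteriorates only in the deletion, the original images concealed a localization problem, and the shortlist should be revised.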